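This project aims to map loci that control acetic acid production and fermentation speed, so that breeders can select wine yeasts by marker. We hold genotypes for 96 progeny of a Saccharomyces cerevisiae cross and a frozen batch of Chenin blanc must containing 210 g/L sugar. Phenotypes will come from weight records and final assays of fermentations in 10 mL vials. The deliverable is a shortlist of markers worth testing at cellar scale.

**Culture condition.** Phenotypes will be measured in 5 mL of must without agitation, the most repeatable option tested for these vials. Although mixing might be expected to reduce noise, it increases scatter among replicates, probably through oxygen uptake, and would weaken our power to detect loci.

It could also point us to loci that matter only under aeration. Acetic acid tends to drop in a shaken 5 mL fill, whereas a shaken 3 mL fill accumulates it, together with acetaldehyde, far beyond cellar concentrations. Both can reproduce the mean CO2 curves of larger shaken vessels, so such agreement will not count as validation.

**Qualification.** The supporting evidence is limited and laboratories differ in their findings. We will therefore begin with four strains, six replicates each, in static and shaken 5 mL fills. Each trait's within-strain coefficient of variation (100 × SD / mean) will be averaged across strains, and the averages summed separately for kinetics and metabolites. We will retain static incubation if its totals are lowest and the coefficient for total CO2 loss is below about 3%. Values across strains above both 80 mg/L acetaldehyde and 0.6 g/L acetic acid will prompt a search for excess aeration.

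**Phenotyping and mapping.**

1. Sterile-filtered must will receive 2 × 10⁶ viable cells/mL, with three vials per strain.
2. Tightly capped vials, vented by 26G needles, will stand in randomized positions at 24 °C.
3. Mass will be recorded initially and two or three times daily. Loss per litre of must will be smoothed by loess (span 0.45).
4. Lag will be the time to 2 g/L CO2. We will derive times to 35%, 50% and 80% of theoretical release (0.482 × 210 = 101.2 g/L), each minus lag.
5. End products will be analysed only where residual sugar is below 1.5 g/L, and unfinished fermentations will be reported separately.
6. Strain means will enter a linkage scan with permutation thresholds, and markers at significant peaks will form the shortlist.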